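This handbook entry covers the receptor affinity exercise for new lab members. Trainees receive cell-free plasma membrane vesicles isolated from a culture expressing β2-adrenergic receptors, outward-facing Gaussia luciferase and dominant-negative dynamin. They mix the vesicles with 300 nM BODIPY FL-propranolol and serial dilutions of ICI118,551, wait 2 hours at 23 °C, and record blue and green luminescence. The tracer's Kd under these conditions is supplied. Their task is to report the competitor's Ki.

1. Identify the material, since it determines whether chilling is necessary. Live cells given a little ICI118,551 at room temperature show increased signal despite dominant-negative dynamin, perhaps because internal receptors reach the surface, and should be incubated on ice. Isolated vesicles are cut off from that supply. Proceed at 23 °C.
2. Resuspend the vesicles gently and dispense equal volumes, so that every well receives comparable material.
3. Add the ligands, reserving controls with no tracer, no competitor and excess competitor. You need these to locate the baseline and both ends of the curve.
4. Cover the plate for the 2-hour wait to limit evaporation. Leave a duplicate longer, because a matching IC50 supports equilibrium.
5. Add native coelenterazine to 5 µM and record the 530/480 nm ratio. Do not wash, as that would disturb binding.
6. Remove the no-tracer baseline, scale to the no-competitor wells, and fit a standard one-site sigmoid. With a constant receptor pool, lost signal represents displaced tracer.
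7. Report Ki = IC50/(1 + 300 nM/Kd) together with the temperature, because affinity can depend on it.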